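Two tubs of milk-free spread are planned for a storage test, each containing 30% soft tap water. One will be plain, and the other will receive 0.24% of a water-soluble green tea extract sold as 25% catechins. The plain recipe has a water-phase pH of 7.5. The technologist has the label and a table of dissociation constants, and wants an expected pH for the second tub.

An electrode responds to hydrogen ions from every source, so we must ask which ingredient supplies most of them.

First, 2.4 g/kg divided by 0.30 puts about 8 g of extract in each litre of water. Of this, 2 g is catechins, roughly 5 mmol.

Second, for weak acids in pure water, charge balance gives approximately [H⁺]² = K₁C₁ + K₂C₂, where each K is a dissociation constant and each C a molar concentration. The catechin term is about 10⁻⁸ × 0.005, or 5 × 10⁻¹¹.

Third, imagine that the undeclared portion contributes just 0.002 mol/L of a food acid with pKa 4, perhaps added to stabilise the catechins. Its term is 2 × 10⁻⁷, thousands of times larger. Bicarbonate and salts alter the final pH, but the omitted term can clearly govern it, leaving a label-based prediction about two units too high, or more.

Since the label cannot supply that term, measure the preparation itself. Dissolve 0.80 g in 100 mL of the same tap water and read the pH. A value slightly above 4 is a reasonable advance guess, although it is thinly supported and some brands will acidify much less.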